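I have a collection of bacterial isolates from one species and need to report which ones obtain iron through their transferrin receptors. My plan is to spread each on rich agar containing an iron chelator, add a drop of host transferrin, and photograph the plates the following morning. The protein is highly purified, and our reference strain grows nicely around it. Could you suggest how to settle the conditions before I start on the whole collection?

Most people would first add chelator until the lawn disappears and stop there. That can overcount receptor users, because even pure transferrin can support cells that have no receptor, probably by shedding a little iron.

Let a receptor-null derivative of your reference strain set the conditions instead. Plate it and its parent across several chelator concentrations, using exactly the medium and protein dose intended for the survey. A concentration is usable only if the derivative shows no growth at the drop and the parent grows well.

Run the collection comfortably above the lowest usable concentration, and include both strains in every session. Whenever the derivative grows, repeat that session with more chelator. Add buffer and non-host transferrin drops too, although neither replaces the mutant.

Recheck negative isolates nearer the lower boundary. Harsh chelation can stop a strain whose receptor is intact but which lacks an accessory transporter.

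If no null is available, use a stringent concentration that still supports the reference strain, and state that receptor dependence remains unverified.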